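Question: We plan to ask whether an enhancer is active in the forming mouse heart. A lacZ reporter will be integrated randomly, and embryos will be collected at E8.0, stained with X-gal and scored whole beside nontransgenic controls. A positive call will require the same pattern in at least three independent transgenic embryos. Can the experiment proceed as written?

Model answer: Insertion-site effects are the obvious concern, but agreement among three independent embryos addresses them.

The plan also assigns colour to an organ from an external view. That becomes unreliable where a dark tissue lies against a stained one, because two domains may be read as one. At E11.5, this is probably how staining in the blood-rich liver gets overlooked or attributed to the heart, and xylene-free sections are needed before declaring the liver inactive.

Such confusion requires a liver. At E8.0 the liver bud has not yet formed, much less filled with blood cells, and the cardiac region is readily visible in a small, translucent embryo. Proceed with whole-mount scoring as written, and report how many scorable embryos are positive.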